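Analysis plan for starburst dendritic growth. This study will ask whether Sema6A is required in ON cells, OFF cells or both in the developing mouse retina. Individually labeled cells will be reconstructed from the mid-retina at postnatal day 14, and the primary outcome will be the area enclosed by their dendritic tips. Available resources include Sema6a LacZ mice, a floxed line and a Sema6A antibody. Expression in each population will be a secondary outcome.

The primary contrast will be germline deletion homozygotes against wild types. The LacZ trap is unsuitable as the sole test because it produces ON defects with normal-looking OFF cells, whereas deletion lowers OFF area by close to half. Retained trap function is a likely explanation, with background, age and sampling not excluded.

The deletion will be derived from floxed males and Sox2-Cre females, backcrossed to C57BL/6 for five generations and intercrossed. A western blot with a validated antibody and positive control must confirm protein loss before analysis.

Areas will be measured blind and averaged by mouse and cell type. Trap homozygotes will form a third group, matched for background, age and labeling. A weaker trap phenotype will be reported as a difference between alleles, without assigning a mechanism.

Expression scoring will span each soma, including its dendritic pole. Antibody-negative populations will be reassessed in developmental single-cell RNA data, which detect Sema6a in OFF cells.

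Wherever the deletion gives the stronger defect, it will determine the conclusion about requirement.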